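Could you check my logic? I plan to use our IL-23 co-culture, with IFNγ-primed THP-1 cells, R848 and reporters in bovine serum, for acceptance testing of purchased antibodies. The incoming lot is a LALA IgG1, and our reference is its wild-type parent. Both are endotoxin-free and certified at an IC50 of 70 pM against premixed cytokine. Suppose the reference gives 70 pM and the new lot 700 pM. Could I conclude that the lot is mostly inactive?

Endotoxin driving extra cytokine release is the usual worry with a new lot, but both of yours are free of it.

I would look instead at when the blocker meets its target. The certificate describes an inhibitor given time with a fixed amount of signal, whereas your wells make that signal continuously, next to the cells that detect it. This appears to be a harder job, probably because fresh molecules are locally concentrated and can reach a receptor before being caught. An inhibitor held at the source can make up the difference.

Your reference can be held there, since its Fc binds CD64 on the THP-1 cells. The LALA lot cannot. The reference would therefore match its certificate, seeming to validate the assay, while a perfectly good lot would look nine-tenths dead and be sent back.

So no, you couldn't conclude that. In this co-culture, wild-type IgG1 stays near its soluble IC50, apparently because anchoring just offsets the added difficulty, and a silenced antibody's IC50 rises about tenfold. Judge the lot by premixing each antibody with cell-free conditioned medium and titrating on reporters alone, where a sound lot should match its parent. If you also need a co-culture specification, use a trusted LALA lot as the reference, run twelve threefold dilutions from 100 nM, and provisionally expect 5 to 20 times your measured baseline.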